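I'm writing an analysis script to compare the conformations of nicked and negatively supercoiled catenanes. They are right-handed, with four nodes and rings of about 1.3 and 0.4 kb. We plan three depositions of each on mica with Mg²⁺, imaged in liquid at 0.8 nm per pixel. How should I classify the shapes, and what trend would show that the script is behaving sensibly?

Resolution is what most people would query, but 0.8 nm per pixel is fine for this work. Be more careful about validating a surface measurement against expectations formed in solution. Where two effects compete and sample preparation weakens the stronger, a correct analysis can give the opposite of the familiar ranking.

Supercoiling is the effect that gets weakened here, since most plectonemic crossings vanish on Mg²⁺ mica. Its competitor is positive writhe from the right-handed link. The likely outcome is that a nicked large ring loops inside the small one, while a negatively supercoiled ring resists doing so. Tune your script until the supercoiled sample comes out more compact, and you will have tuned away a real difference.

The sensible trend is more clustering in nicked catenanes and more open shapes in supercoiled ones. That direction is better established than the looping explanation.

Have the script count crossing regions and the branches leaving each, since several crossings can merge into one spot. Give it five outputs: open, taut, bow-tie, clustered and unclassified. Run this classification before any filter for traceability, which would tend to remove the bunched molecules, and keep it separate from topology assignment. Validate it against images labelled by someone who doesn't know which sample they came from. Finally, include nicked and supercoiled unlinked plasmids in the same buffer. If those show few surviving plectonemes, an excess of clusters among the nicked catenanes is no reason to adjust your thresholds.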